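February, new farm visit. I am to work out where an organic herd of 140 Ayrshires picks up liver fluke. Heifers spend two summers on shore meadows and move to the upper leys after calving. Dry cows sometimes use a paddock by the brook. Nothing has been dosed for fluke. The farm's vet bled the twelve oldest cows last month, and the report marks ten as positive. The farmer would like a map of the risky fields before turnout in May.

My first impulse is to colour the leys red, since these cows left the shore years ago. But that assumes heifer infection would linger in only the odd cow. Although most flukes die within two years, a few survivors can apparently keep many untreated cows positive at four and older. Ten out of twelve is compatible with perfectly safe leys.

I will start by listing where each cohort has been, especially who used the brook paddock, and confirming that nobody was treated. Every untreated exposure stays a candidate.

In April I will bleed heifers about to start their second summer, first-lactation cows and the oldest cows. The laboratory must give me S/P% values, meaning corrected sample optical density over corrected positive control optical density, times 100. The cows also get coproantigen tests and egg counts, which tell me whether flukes are alive but not when they came.

Next I will plot level against age. A slide towards low or moderate values, with hardly any eggs, would suggest remnants from the shore. Old cows that remain high, with strong antigen results and several shedders, would suggest fresh infection as adults. I have no validated dividing value, and the field evidence is slim, so May's map will be provisional.

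To test it, I will follow seronegative cows on the leys and keep them out of the brook paddock. Antibodies show in two to four weeks, so I will rebleed at housing. Coproantigen needs six to eight weeks and eggs longer, so faeces can wait until late winter. A fruitless snail search would not clear the leys.

If these cows convert, control extends to the milkers. If only heifers acquire infection, grazing changes and dosing go to them. The brook paddock needs its own check. I will track bulk milk antibodies and repeat the follow-up after an unusually wet summer.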